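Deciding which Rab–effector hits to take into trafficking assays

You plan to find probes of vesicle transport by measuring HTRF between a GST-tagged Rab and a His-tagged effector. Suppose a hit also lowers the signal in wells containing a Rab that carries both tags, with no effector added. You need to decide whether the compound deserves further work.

Rejecting it now could lose an inhibitor. With Cdc42–IQGAP1, some disruptors of the native complex suppress the dual-tagged target while sparing the tags alone. Whether Rabs behave similarly needs testing.

Compare dose responses on dual-tagged Rab and His-GST, both at 100 nM, under identical detection and buffer conditions. Discard the compound if His-GST drops at comparable doses. Otherwise, keep it and try a binding assay on GST-free Rab alongside an unrelated protein with matching tag and label. Take it forward if only the Rab responds with dose.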